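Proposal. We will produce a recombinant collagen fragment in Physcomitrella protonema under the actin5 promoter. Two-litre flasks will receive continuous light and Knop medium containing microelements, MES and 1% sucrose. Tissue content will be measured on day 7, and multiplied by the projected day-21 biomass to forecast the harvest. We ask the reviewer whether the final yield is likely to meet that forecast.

Review. The forecast carries an early measurement across two weeks in which nobody will look at the product. Wherever a culture ingredient has a delayed effect, such an extrapolation records the period before the effect and treats it as permanent.

Sucrose is known to behave this way in this system. At 1%, it can leave actin5-driven product unaffected at one week yet reduce it to nothing before three. The evidence covers only one line and protein, and offers no mechanism, but I would expect a harvest far below the forecast. Abundant caulonema would give false encouragement along the way, because sugar induces it just as yield-enhancing auxin does. The whole batch could be lost without warning.

Please remove the sucrose. Do not substitute glucose, which also depresses product and brings no compensating growth. Use Knop with microelements and 1 g/L MES at pH 5.5, in which product per gram in flasks can instead roughly double between days 7 and 18. If more is needed, compare untreated cultures with cultures given 10 µM 1-naphthaleneacetic acid, with at least three replicates each. Replace the projection with measurements of biomass, nitrate and tissue product through day 21, and schedule the harvest for the day when total product peaks.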